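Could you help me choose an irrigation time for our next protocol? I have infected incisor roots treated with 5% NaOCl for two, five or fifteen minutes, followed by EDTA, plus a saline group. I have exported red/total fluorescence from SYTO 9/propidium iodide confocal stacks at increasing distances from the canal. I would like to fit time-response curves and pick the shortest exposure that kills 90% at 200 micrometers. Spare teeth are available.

Hold off on fitting, because those curves could recommend too short an exposure. NaOCl, particularly with EDTA, can leave sterile dentin staining red, brightest beside the canal and weaker farther out. Your ratio could therefore cross 90% before killing does. Longer exposures may also add more background, which your saline group cannot reveal.

1. Check how the roots were prepared. If NaOCl was used, even the saline baseline is suspect. Prepare new ones with saline, sonically activated 17% EDTA and an ultrapure water rinse.
2. Run uninfected spares through every exposure time, including the final EDTA. Image them at 200 micrometers with unchanged settings and matching root levels. Reports of this effect come from one group, so these blanks are your own test of it.
3. Rescore at high magnification, rejecting diffuse glow and rings around tubules. The blanks should score close to zero.
4. Split each section into 16 equal sectors and record the fraction of evaluable sectors with green bacteria inside the irrigated zone.

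Choose the time from validated bacterial signal and survivors together. If cells cannot be told from matrix, base the choice on culture counts, which this staining does not affect.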